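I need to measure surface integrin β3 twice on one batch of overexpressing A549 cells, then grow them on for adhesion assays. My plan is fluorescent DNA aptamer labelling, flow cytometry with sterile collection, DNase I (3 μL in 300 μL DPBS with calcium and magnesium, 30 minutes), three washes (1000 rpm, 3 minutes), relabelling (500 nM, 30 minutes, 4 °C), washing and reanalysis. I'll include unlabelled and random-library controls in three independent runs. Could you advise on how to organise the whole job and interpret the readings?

The first question is whether the probe runs short, through binding or digestion by leftover DNase. Assuming 300 μL, 500 nM supplies 150 pmol, or a few micrograms. A million cells with roughly 100,000 to a million receptors each bind at most about 2 pmol. Three washes, each leaving perhaps 5%, reduce roughly 3–15 units of DNase to about a thousandth of a unit. That digests only nanograms in 30 minutes even when warm, so ample probe remains at 4 °C.

Cell damage is also unlikely to matter. DNase cannot reach the DNA of intact cells, 1000 rpm is roughly 100–200 g in ordinary rotors, and A549 cells tolerate brief chilling. Physical loss is more noticeable, since losing 5–10% at each of ten spins leaves roughly 35–60% of the cells.

Incomplete stripping could inflate the second reading, but cold labelling limits internalisation, and the enzyme has its required cations and only tens of nanograms of bound DNA to remove. An aliquot read after stripping will measure any remainder.

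The plan should work as proposed. Start with two to three times the cells finally needed, detach gently, and reserve an untreated portion. Label cold, analyse and collect sterilely into medium, then wash into DPBS and digest at room temperature to 37 °C. After washing, read the stripped aliquot, then relabel and reanalyse using identical labelling conditions, timing and instrument settings. Carry both controls through each stage, and compare live singlet medians after subtracting the random-library signal. Expect a high first reading, a fall to near background, and a second reading close to the first. Residual signal after stripping would indicate protected or internalised probe, while a low second reading would warrant checking washes and viability before inferring receptor loss. Allow roughly one to two days of recovery, then assay adhesion alongside the untreated cells.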